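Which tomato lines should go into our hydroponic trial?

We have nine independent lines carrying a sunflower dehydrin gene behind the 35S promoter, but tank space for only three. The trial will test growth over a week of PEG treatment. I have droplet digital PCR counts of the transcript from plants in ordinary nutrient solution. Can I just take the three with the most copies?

Best answer: Those counts arise from a balance of transcription and RNA decay, and stress can shift both, even with 35S. Your top line could lose much of its transcript in PEG, making a protective gene look useless.

First run a small pilot with every line in both solutions, matching the trial's dose, plant age and timing. Collect at least three independent pools per line and condition. Divide transgene copies by the geometric mean of reference transcripts unaffected by PEG. Take the three lines with the highest values in PEG, and report each PEG-to-control ratio beside its growth.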